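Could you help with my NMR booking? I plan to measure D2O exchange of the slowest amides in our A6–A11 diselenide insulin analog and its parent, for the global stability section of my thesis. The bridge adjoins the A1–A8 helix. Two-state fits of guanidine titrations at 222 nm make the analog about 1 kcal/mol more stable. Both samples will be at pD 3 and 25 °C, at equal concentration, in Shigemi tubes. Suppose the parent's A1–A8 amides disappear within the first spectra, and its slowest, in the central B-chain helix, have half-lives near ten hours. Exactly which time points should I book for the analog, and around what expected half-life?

At 25 °C, 1 kcal/mol corresponds to a factor of about 5.4, so the textbook prediction turns ten hours into roughly 54. That requires exchange to reflect an opening equilibrium, which is likely at pD 3, where chemical exchange is slow. It also requires the extra stability to oppose the particular opening that exposes the B-chain amides.

The second condition is doubtful. Unprotected amides under these conditions typically last tens of minutes or longer, so the immediate loss of A1–A8 suggests a weakly protected helix that opens independently of the core. Ellipticity at 222 nm sums all the helices. A diselenide that tightens this neighboring segment could shift the titration, and a two-state fit would report that as global stabilization. Yet if the B-chain helix can exchange without disrupting the improved packing, its amides would gain little. Real stabilization could therefore leave the slowest half-lives unchanged.

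Altered self-association could also add protection. Equal concentrations do not exclude this, but a buried substitution away from the dimer interface makes it a lesser concern.

The better expectation, held with moderate confidence, is a half-life near 10 to 20 hours, with 54 hours as the fully coupled limit. Book the analog continuously from mixing to three hours, using the shortest practical spectra, since any added A-chain protection should appear there. Then acquire at 5, 8, 12, 18, 24, 36, 48 and 72 hours, with the parent sampled identically. Hold cancellable slots at 120 and 168 hours, to be used if more than about a quarter of the signal remains at 48 hours.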